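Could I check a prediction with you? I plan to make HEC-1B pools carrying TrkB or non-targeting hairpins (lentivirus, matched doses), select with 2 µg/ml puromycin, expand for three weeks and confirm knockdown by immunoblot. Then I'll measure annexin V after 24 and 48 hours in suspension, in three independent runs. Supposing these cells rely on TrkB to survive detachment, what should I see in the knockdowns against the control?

Let's start with what annexin V sees, which is accessible phosphatidylserine. That appears on the surface during apoptosis, but annexin can also reach it through a damaged membrane. So we need to ask what, besides losing TrkB, could make one pool stain more than the other.

We might worry that transduction itself leaves the cells sickly. To mislead us, that injury would have to last for three weeks and fall mainly on the knockdowns. Both pools get matched virus doses and the same puromycin selection, and cells that were acutely injured will be long gone by the assay. Any lingering burden should be small and shared with the non-targeting control.

Could we instead lose the effect during expansion, because the cells with the best knockdown drop out? That would matter if TrkB were also essential for attached growth. But the dependence we're supposing appears on detachment, so growth on plastic should select against it much less, and the immunoblot after expansion would reveal substantial escape.

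Then we have the handling. Suspended epithelial cells clump, and dispersing them can damage membranes. With the same gentle dissociation, that should add a modest background to both pools, far short of what would hide a real survival dependence. If TrkB were irrelevant, we would see that background plus ordinary detachment-induced death, with the two pools rising together.

So, if these cells rely on TrkB to survive detachment, we should see a higher annexin V-positive fraction in the knockdowns than in the non-targeting control. The difference will probably be visible at 24 hours, with more death and likely a wider gap at 48. We should expect some death in the controls and some survivors in the knockdowns, since silencing in a pool is partial and uneven.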